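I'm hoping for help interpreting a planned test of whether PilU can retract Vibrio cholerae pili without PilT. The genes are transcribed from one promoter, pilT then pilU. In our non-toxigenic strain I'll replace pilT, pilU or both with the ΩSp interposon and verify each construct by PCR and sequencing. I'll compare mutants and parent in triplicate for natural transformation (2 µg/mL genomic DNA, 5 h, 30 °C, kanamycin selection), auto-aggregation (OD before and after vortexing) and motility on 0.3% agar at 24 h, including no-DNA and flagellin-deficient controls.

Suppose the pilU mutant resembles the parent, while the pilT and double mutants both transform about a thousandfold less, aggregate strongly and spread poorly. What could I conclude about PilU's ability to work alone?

All three assays report pilus retraction indirectly. Transformation requires competence pili to pull in DNA, aggregation increases when unretracted pili accumulate, and spreading suffers when cells carry excess adhesive pili. The pattern therefore indicates a severe retraction defect, but attributing it depends on which proteins each mutant still makes.

The difficulty is that ΩSp carries transcriptional terminators and translational stops at both ends. Placed in pilT, it will block transcription from the only stated promoter before it reaches pilU. The supposed single mutant is thus expected to lack both proteins. Residual expression would have to approach a functional level to rescue the comparison, and there is little reason to expect that behind a cassette built to stop it. PCR and sequencing would confirm an intact pilU gene without revealing that it is silent.

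If PilU could not work alone, the pilT and double mutants would match. If PilU were a perfectly capable motor, they would still match, because neither strain would make it. The parent-like pilU mutant does not resolve this, since insertion downstream leaves pilT expressed, and the no-DNA and flagellin controls do not address polarity.

Nothing can therefore be concluded about PilU's ability to work alone. The data would show only that PilU is dispensable in these assays when PilT is present, and that disrupting the operon at pilT severely impairs retraction. The remedy is an unmarked, in-frame pilT deletion that preserves pilU's ribosome-binding site, with PilU production confirmed, ideally by immunoblot. Alternatively, pilU can be expressed from another site in the double mutant, with pilT expressed likewise as a positive control. Only a defect that persists with PilU demonstrably present would show that it cannot support retraction without PilT.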